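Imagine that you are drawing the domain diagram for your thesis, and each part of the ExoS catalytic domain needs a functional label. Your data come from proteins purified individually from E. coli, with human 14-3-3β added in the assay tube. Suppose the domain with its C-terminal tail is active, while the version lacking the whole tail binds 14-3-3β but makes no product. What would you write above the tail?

Notice that these proteins first met in the assay tube. Tailless ExoS is inactive when prepared that way, but make it in the same cell as 14-3-3β and it is active, probably because the partner acts as a chaperone. Your binding result shows only association, and your positive control speaks only for the longer construct. So co-express the tailless domain with its partner, purify them together, and assay them beside a matched mixture and a co-expressed dead mutant. On the diagram, write "14-3-3 contact", and leave off "essential for catalysis".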